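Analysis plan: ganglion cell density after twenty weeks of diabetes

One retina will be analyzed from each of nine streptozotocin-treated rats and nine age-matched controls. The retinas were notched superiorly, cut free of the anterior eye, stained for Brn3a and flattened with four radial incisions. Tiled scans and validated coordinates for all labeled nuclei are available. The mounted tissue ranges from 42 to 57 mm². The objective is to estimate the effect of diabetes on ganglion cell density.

**Primary outcome.** Density will be measured within the anatomical region present in all eighteen retinas.

**Rationale.** Dissection removes a variable amount of the sparsely populated periphery, and diabetic eyes may lose more. If a retina of mean density D loses an area fraction f of density d, its measured density becomes (D − f × d) / (1 − f). Losing a tenth of the area at a third of the mean density therefore adds about 7% to density and removes about 3% of the cells. Both whole-mount measures are biased even with perfect detection.

**Procedure.**

1. All scans will be brought to one scale. A masked analyst will locate the optic disc and outline the tissue, excluding the incisions.
2. Each tissue pixel will be assigned a distance from the disc and an angle from the superior notch.
3. Incisions will be closed so that their differing positions do not reduce the overlap. Pixels will be grouped into thin concentric rings and sorted by angle, and empty incision pixels will be removed. Each ring will become a centered row, with its cell counts attached. Holes and folds will stay in place as missing data.
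4. All transformed masks, from both groups together, will be aligned at the disc and intersected.
5. Cells within the intersection will be divided by its area. The resulting values, one per rat, will be compared by Welch's t-test, with a 95% confidence interval.

**Checks.** Missing tissue, estimated as the area of the masks' union minus each mount's area, will be compared between groups. Margins will be inspected because shrinkage or smaller eyes can also reduce area. Whole-mount density will be reported alongside the primary outcome, and a difference that diminishes in the intersection will suggest unequal coverage. The mean control density map will be subtracted from each retina's map to look for recurring local deficits.

**Scope.** The usual size of this bias is not established. Conclusions will not extend to the excluded periphery.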